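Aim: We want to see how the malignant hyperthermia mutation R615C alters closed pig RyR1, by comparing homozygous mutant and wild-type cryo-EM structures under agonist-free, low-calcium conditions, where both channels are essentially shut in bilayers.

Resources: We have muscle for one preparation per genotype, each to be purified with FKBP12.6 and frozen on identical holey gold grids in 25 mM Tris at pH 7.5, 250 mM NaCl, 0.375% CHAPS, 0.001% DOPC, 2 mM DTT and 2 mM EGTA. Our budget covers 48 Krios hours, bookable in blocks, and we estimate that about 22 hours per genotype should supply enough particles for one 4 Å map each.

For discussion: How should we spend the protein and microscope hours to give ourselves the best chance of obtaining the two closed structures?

Our evidence that both channels stay shut comes from bilayers, but we will freeze them in CHAPS with only a trace of DOPC. While keeping RyR1 soluble, CHAPS displaces the lipids around its pore and may shift the balance between closed and open states. A mutation that weakens the closed state could be nearly silent in a membrane yet leave many particles open or partly activated in detergent. Our estimate of 22 hours assumes that most good particles contribute to one map. If only half the mutant particles are closed, that map alone could need about 44 hours.

The other ingredients worry me less. With 2 mM EGTA, contaminating calcium should stay well below activating levels, and DTT should limit activation by oxidation. FKBP12.6 tends to stabilize closure, so it may soften the mutant's structural difference, but it favors the state we want and is present in both samples. None of these guarantees closure without a membrane. CHAPS can also change ice thickness and reduce the number of particles in the holes, though we would see that quickly in screening.

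A mixture of states would only emerge during classification, and if we had already used all the protein and hours, we could do nothing about it. Moving everything into nanodiscs now would be a gamble too, since we could lose much of our only material fixing a problem we may not have. I think the risk is substantial, but I cannot predict the closed fraction.

We should therefore freeze grids from part of each preparation and snap freeze the remainder in aliquots. Then we book about four hours per genotype and pause to classify, using the position of the cytoplasmic shell as a provisional guide and the pore wherever it resolves. If both samples look mostly closed, those images count toward the final maps and we divide the remaining 40 hours according to closed particle yield. If the projected yield falls short because too many channels are open, we put both reserves into identical lipid nanodiscs and spend the remaining hours on that matched pair.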